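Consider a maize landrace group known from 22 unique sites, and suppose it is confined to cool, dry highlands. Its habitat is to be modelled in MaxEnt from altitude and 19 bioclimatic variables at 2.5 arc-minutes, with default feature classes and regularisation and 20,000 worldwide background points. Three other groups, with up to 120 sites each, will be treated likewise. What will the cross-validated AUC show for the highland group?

AUC here measures how often a withheld site outranks a random background point. If cool, dry highlands resembling your sites cover roughly 1% of the world's land, only about 200 of the 20,000 points are serious competitors. Even ranking your sites randomly among those gives about 0.995, provided they beat the rest.

With 22 sites and 20 predictors, feature choice could affect overfitting. However, the defaults allow linear, quadratic and hinge features at this sample size, with regularisation, and these readily describe a highland envelope. To pull AUC down to 0.9, the model would have to rank about 2,000 background points above the average withheld site. Changing features is more likely to move tens or hundreds.

Tenfold validation also leaves only two or three test sites per fold, so an outlier could dent one fold. Yet even a site outranked by a fifth of the background lowers the overall mean by only about 0.01.

Expect a very high mean AUC, roughly 0.98 to above 0.99, probably matching or exceeding those of more widespread groups despite their larger samples. This mainly reflects a narrow habitat against a worldwide background. To assess finer discrimination, use a regional background and spatially separated folds.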